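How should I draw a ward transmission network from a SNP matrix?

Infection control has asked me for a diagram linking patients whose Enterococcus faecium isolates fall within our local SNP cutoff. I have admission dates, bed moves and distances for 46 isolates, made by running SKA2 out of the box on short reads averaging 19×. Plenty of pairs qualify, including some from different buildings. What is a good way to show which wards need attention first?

Your 19× depth stands out, because some of those links may be false. SKA2 normally requires five sightings of each k-mer, which at that depth can erase most real differences.

Before drawing anything, run `ska cov` on several read sets, including the thinnest. Locate the dip between error counts and genuine counts, probably near 3, and repeat `ska build` from the reads with that `--min-count`. This should recover around nine SNPs in ten. Recalculate the matrix rather than scaling it, then overlay bed moves, flagging links that change with the threshold.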